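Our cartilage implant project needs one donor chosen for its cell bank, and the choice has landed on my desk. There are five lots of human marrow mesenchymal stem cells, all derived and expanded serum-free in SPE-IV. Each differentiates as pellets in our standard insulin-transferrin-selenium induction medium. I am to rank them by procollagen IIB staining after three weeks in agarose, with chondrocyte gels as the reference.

Before ranking anyone, I need living cells. Our standard medium may let these lots die once they are dispersed in agarose, while the chondrocyte reference thrives and hides the problem. I could reject a good donor over a medium failure.

I will give every lot induction medium containing 5% SPE-IV for the full three weeks, which should sustain them and allow conversion. That percentage is only lightly validated, so around day 10 I will check live/dead staining in whole gels fed with and without it before trusting any ranking.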